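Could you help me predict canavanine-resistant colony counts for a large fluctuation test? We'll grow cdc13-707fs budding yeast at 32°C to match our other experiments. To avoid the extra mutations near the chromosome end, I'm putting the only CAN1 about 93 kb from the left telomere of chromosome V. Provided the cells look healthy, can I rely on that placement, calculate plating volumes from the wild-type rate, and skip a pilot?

No. That placement gives wild-type rates at 30°C, but the boundary has not been established at 32°C. Appearance cannot settle it, since this mutant grows normally at 30°C while hypermutable single-stranded DNA extends about 70 kb inward.

Your site is still the right one to try first. Put CAN1 there in wild type too. Grow both from frozen stocks on YPD for five days at 23°C, then as single colonies for three days at 32°C. Plate dilutions of at least twelve colonies each on YPD and on arginine drop-out medium with 60 mg/L canavanine and 4 mg/L adenine, incubating at 23°C.

Solve μ = f/ln(Nμ), where f is the resistant fraction and N is cells per colony, and compare medians with 95% confidence intervals. Keep the site if they match, and otherwise test farther inward.

For the large test, plating C cells from a culture of N cells should typically give about Cμ ln(Nμ) resistant colonies. Insert your measured rate and choose volumes that give countable plates.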